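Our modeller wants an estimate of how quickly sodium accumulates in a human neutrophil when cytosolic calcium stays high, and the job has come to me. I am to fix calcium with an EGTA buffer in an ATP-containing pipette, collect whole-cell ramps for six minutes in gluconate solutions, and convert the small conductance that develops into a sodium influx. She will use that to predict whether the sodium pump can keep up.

Any anion conductance that I count as cationic will become fictitious sodium entry in her model. I should expect some, because the "swelling-activated" anion channel of neutrophils turns on in the minutes following rupture, even with a mildly hypertonic bath. Its permeability to gluconate is roughly a sixth of that to chloride. Both my slope and my reversal potential could be wrong.

Perforated recording would keep that channel quiet, but I couldn't deliver the calcium buffer. So I'll replace all bath chloride and most pipette chloride with gluconate and add 100 µM NPPB outside. NPPB inhibits the channel in chloride; for gluconate, I am leaning on hands-on experience in the field.

I'll also total up the pipette ionic strength, counting EGTA and ATP, and keep it at 154 mM. Dropping to a third of that would increase the unwanted current about fourfold.

My first task is to establish that NPPB leaves the calcium-activated cation current intact. Once it passes, I'll calculate sodium influx only from ramps recorded with the blocker present.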